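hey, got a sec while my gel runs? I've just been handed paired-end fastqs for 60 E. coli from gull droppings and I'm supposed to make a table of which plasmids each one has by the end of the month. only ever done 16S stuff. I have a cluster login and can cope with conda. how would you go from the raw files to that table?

I'd assemble each isolate with Shovill, then run MOB-suite, which groups contigs into predicted plasmids and types them. Sixty genomes should take about a day on the cluster, so your deadline is comfortable.

Give each tool its own conda environment, and download the databases first, since compute nodes often lack internet access. Get one isolate working, then submit the rest as a job array with about 8 CPUs and 16 to 32 GB each.

Trim with fastp, assemble, and check with QUAST. You want at least 30x depth, roughly 4.5 to 5.7 Mb and no more than a few hundred contigs. Much larger assemblies suggest mixed cultures. Run mlst too, for sequence types.

Next run mob_recon on each assembly and combine the mobtyper_results.txt files, keeping the isolate names. That gives you one row per plasmid, with size, replicon type, mobility and a cluster ID for comparing isolates. Add isolates with no hits explicitly as "none detected", or they'll vanish from the table. Cross-check with ABRicate's PlasmidFinder database, adding ResFinder if resistance matters. If your cluster already runs Nextflow, Bactopia can handle most of this.

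Assembly occasionally drops a whole plasmid, so also run plasmidSPAdes on the reads and look for extras. Before scoring an isolate as lacking a particular plasmid, map its reads to that plasmid plus its own assembly. Nearly full coverage at a depth like other carriers' means it's there.

Call the plasmids "predicted", because short reads can split or merge them, especially the IncF types common in E. coli. And ask today whether replicon types alone will do, because then abricate --summary is your table, with blanks meaning "not detected in the assembly".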